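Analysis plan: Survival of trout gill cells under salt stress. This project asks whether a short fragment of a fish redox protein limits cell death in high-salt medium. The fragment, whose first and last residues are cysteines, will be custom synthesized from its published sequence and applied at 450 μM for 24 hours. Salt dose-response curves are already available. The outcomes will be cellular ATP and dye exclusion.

Verify that the fragment is N-acetylated and C-amidated before admitting any plate to the efficacy analysis. The certificate must show Ac- and -NH2, and will be checked against the source methods. An order giving only the sequence normally yields free ends, which can turn a protective peptide with terminal cysteines into a damaging one. Comparing salt with salt plus peptide would confuse that damage with inactivity.

Uncapped lots will be analyzed separately and presumed toxic at 450 μM until shown otherwise. Because this presumption rests on little evidence and may not hold in fish cells, each lot will first be applied to unstressed cells at 10–600 μM for 24 hours, with matching base medium and density. Viability will be computed as 100 × (treated − blank)/(untreated − blank), and doses below about 90% will be excluded.

Efficacy wells will receive reduced, capped peptide together with the salt, and controls will receive equal reductant. A capped serine analog will assess thiol dependence only. We will claim protection only if both ATP and dye exclusion improve.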